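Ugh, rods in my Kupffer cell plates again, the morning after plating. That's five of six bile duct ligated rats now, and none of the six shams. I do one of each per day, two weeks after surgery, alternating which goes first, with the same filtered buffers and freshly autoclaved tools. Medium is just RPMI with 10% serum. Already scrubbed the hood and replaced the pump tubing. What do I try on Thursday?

The rods are most likely coming from the ligated rats themselves. Obstructed bile often becomes infected, and gut bacteria translocate to the cholestatic liver. Your clean shams argue strongly against the equipment or buffers.

On Thursday, add gentamicin at 50 µg/mL plus standard pen/strep to the digestion buffer, any gradient, the washes and the medium for both rats. Start that early because bacteria already in the liver are released as it digests. Keep the distended duct intact, clamp it near the hilum and cut the lobes away without spilling bile. Leave behind any abscessed tissue, rinse the lobes twice, and switch to fresh instruments. Wash the plates well after 20 to 30 minutes of attachment, and change the medium again at two hours.

To confirm the source, streak a tied-off piece of liver taken before perfusion, bile aspirated after the lobes are out, and the initial antibiotic-free buffer from the cannula onto blood and MacConkey agar. Growth from bile or liver with clean buffer gives you the answer by Friday. Request sensitivities in case gentamicin fails.

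If it keeps happening, review asepsis and perioperative antibiotics for the ligation with your vet, or harvest earlier if the question allows. Even clear cultures may have been exposed to endotoxin, so record each rat's culture status before interpreting cytokine results.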